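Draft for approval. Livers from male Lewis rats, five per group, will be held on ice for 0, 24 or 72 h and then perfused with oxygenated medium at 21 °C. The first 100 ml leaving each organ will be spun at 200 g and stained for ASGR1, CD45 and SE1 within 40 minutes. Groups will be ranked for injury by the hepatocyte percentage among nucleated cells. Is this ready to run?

Comments. Deterioration in the tube is the usual objection, but 40 minutes is comfortably inside the hour allowed. The weaker assumption is that the opening portion of a washout represents all the damage behind it. That holds only if lightly and heavily damaged specimens release countable material equally promptly. Where severity changes what survives, or when it emerges, the worst specimen can give a modest signal.

Your 72 h livers are such specimens. Expect hepatocytes to make up around a twentieth of their initial cells, against around two fifths at 24 h. Lysis during storage and delayed detachment are both possible reasons, and neither is proven. As drafted, the protocol would name 24 h as the most harmful treatment.

Because the first effluent inverts these groups, and severely injured organs shed intact hepatocytes later, revise it as follows.

1. Divert the first 100 ml, and do not grade injury from it.
2. Recirculate about 400 ml for three hours, holding duration and pressure limits constant across livers.
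3. Collect the mixed perfusate before adding any fresh flush, then spin and stain as drafted.
4. Rank the groups by the share of whole nucleated cells in this sample that carry ASGR1 but neither CD45 nor SE1. Give absolute counts alongside, since total cell release falls with severe injury.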